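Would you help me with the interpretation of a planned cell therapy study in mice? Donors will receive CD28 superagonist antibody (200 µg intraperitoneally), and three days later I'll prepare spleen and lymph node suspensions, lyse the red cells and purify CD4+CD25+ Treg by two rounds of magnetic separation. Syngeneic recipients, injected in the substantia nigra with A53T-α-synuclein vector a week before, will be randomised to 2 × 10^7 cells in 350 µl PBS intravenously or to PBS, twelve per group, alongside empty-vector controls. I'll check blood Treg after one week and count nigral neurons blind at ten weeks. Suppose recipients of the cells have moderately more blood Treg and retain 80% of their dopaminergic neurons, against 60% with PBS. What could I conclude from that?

I'll follow the antibody first, since carried-over superagonist could expand the recipients' own Treg. Most stays in the donor or leaves with the washes during lysis and two separations. Allowing roughly 10,000 to 100,000 bound molecules per cell, 2 × 10^7 cells would carry about 0.05 to 0.5 µg. That is hundreds to thousands of times below the donor dose, so meaningful host expansion is unlikely.

The cells come next. CD25 selection can include activated conventional T cells, but superagonist preferentially expands Treg, so these should be a minority, which Foxp3 staining would confirm. Many injected cells will lodge in tissues or die, making a moderate blood rise reasonable, although that count cannot distinguish donor from host cells.

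At the final count, stressed neurons can lose tyrosine hydroxylase without dying, so I'd include a Nissl or equivalent count to separate survival from marker preservation.

Provided the difference exceeds animal-to-animal scatter, I would conclude that transferring the superagonist-expanded, Treg-enriched cells protects dopaminergic neurons in this model, halving the loss from 40% to 20%. The transferred Treg are the likeliest cause. The study would not establish whether they act in the brain or the periphery, or whether unexpanded Treg would do as well.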